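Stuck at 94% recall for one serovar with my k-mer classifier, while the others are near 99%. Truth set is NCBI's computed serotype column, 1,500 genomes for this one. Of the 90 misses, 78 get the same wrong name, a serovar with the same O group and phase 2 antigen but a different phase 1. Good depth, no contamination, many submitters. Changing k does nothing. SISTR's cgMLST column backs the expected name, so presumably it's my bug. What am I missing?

My best bet is that the 78 are mislabelled and your classifier is right. NCBI's column is a SeqSero2 prediction that even a local SeqSero2 run can contradict. SISTR's cgMLST call names the nearest reference without reading phase 1, so it can't break the tie.

Rerun SeqSero2 on all 1,500, and look up the misses' NCBI SNP clusters and SISTR's h1 column. Then run allele mode on reads from ten misses and five correct calls from each serovar. Build a fliC tree of the 78 with those controls and laboratory-confirmed references, and cluster their cgMLST profiles and gene content. The result should point to one of these:

1. They really carry the other phase 1 allele. If local calls, the tree and the clustering agree, relabel them, which brings recall to about 99%.
2. They carry a divergent or recombinant fliC that shares k-mers with the other serovar. Add representatives to your references and weight the discriminating central region.
3. Their fliC is typical, but your references omit their lineage or mislabel its relatives. Trace which references supply the winning k-mers, then correct or extend them.
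4. Their fliC is broken or missing in the assemblies, which can happen at good depth. Classify from reads, and return "ambiguous" when phase 1 evidence is absent.

If the sequence leaves it open, report concordance with and without them, and ask a submitter for phenotypic H typing on two or three. Test any fix on held-out SNP clusters, since many submitters can all be sampling one clone.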